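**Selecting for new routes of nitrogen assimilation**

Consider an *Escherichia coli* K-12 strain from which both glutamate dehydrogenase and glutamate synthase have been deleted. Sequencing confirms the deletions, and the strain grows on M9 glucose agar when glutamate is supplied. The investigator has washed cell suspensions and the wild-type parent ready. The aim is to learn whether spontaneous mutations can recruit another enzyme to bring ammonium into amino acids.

Vary the ammonium concentration in the very first experiment. Pour glutamate-free plates at the normal M9 level, about 19 mM, and at 50, 100, 200 and 300 mM, going as high as the wild type tolerates.

M9 suits the efficient native enzymes. A replacement, such as a deaminating enzyme working in reverse, may need several times more ammonium, so simply omitting glutamate can leave useful mutants unable to form colonies.

Spread about 10⁷ washed cells per plate, incubate at 37°C for at least eight days, and collect both early and late colonies. Exhaust the concentration range before plating more cells or beginning serial evolution. Sequence the isolates, rebuild their mutations singly and together, and measure growth rate against ammonium beside the wild type. Then delete the suspected route and check that the selection stops yielding colonies.

This range is borrowed from one bypass in *Bacillus subtilis* and is only a starting point. More ammonium is unlikely to help if another step is limiting or no suitable enzyme exists. State the concentrations tested with any negative result.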